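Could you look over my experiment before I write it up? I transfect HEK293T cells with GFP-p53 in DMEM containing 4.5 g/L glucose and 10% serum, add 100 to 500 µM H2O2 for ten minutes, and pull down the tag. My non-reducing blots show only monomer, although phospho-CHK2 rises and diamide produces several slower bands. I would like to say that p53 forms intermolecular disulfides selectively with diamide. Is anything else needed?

Yes, repeat it with cells grown in low glucose. Your medium can conceal peroxide-induced p53 complexes even when CHK2 responds, possibly by fueling NADPH-dependent reduction. With less glucose, the two oxidants can give similar signals.

Prepare DMEM with 1 g/L glucose, 10% fetal bovine serum and 2 mM glutamine. Use it for both the preceding culture and the exposure, because simply treating your current cells in PBS will not restore the bands. Test an overnight adaptation and one lasting several days.

Carry your original medium alongside, as this effect has only limited blot support. Give each set an untreated dish, your peroxide series, and roughly 200 µM diamide, harvesting by about 15 minutes.

Before lysis, incubate with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C. Lyse with 100 mM iodoacetamide, pull down, and check whether the upper bands disappear with reductant.

If peroxide remains negative, try glucose oxidase or auranofin, expecting a weaker signal from the former and a different pattern from the latter. State the glucose concentration in your write-up.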